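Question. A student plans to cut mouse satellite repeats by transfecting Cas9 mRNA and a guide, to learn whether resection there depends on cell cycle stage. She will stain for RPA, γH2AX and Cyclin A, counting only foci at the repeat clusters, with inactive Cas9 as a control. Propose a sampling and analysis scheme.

Model answer. Off-target cutting is a minor concern, since only foci at the repeats count.

More important, the stimulus keeps acting, and a response to long exposure can conceal the initial one. The insecticide lotilaner, for example, can boost a fly channel's current on first contact, although later pulses show only block.

Here the concealed phase would be resection in S/G2 alone, and missing it would suggest that stage is unimportant. Ribosomal DNA cut after I-PpoI mRNA transfection behaves this way: S/G2 dominates for 2 hours, then G1 starts around 4, possibly through recutting. Whether satellites do likewise needs checking.

She should fix at 0, 1, 2, 4 and 6 hours, and later if damage develops slowly. For each stage, she should plot RPA-positive damaged cells over all damaged cells. The deciding sample is the first with both stages clearly damaged and S/G2 RPA above the inactive control. Subsequent G1 resection should be reported as a distinct, late finding.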